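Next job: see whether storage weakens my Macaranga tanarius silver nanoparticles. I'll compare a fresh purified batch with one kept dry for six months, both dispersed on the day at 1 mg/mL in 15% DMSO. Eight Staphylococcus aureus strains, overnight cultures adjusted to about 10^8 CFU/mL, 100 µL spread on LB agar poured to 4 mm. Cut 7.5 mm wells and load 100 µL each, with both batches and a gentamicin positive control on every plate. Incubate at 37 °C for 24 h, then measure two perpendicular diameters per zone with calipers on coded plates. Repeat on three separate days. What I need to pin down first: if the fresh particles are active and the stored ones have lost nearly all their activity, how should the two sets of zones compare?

Suppose gentamicin worked on every plate and I still misjudged the stored batch. That control can't tell me whether the solvent clears the lawn, so could 15% DMSO make dead particles look active? It would have to stay inhibitory beyond the well's edge while the lawn grows. S. aureus tolerates several percent DMSO, and my 100 µL quickly dilutes into the surrounding agar, so a measurable zone is unlikely. It is also identical in both batches and couldn't create a difference. A solvent-only well would cheaply confirm this.

I also wonder whether dry storage could clump the particles and limit their spread. It could, but these zones largely reflect released silver ions, and poorer dispersal or release would itself be a form of weakening. That affects my explanation of a loss without reversing the comparison.

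So I expect the fresh particles to give clear zones, as a rough estimate 11 to 18 mm across depending on strain. The stored particles should give much smaller zones or none, with growth at or near the well's edge, which reads as about 7.5 mm when I include the well. Gentamicin zones should stay consistent for each strain across the three days.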